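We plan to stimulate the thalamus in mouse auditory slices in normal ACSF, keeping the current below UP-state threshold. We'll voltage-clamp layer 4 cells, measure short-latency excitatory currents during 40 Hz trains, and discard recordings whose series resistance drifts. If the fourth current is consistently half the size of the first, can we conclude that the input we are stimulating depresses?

The usual worry would be deteriorating access, but you are excluding drifting recordings.

What catches my eye is a stimulus limited by one response while you measure another. That misleads when the measured response has a higher threshold, so that capable cells register nothing. It happens when mapping spikes in these slices: UP states often start at lower currents than direct spiking, and staying beneath them loses directly driven cells. Such maps need stronger stimulation in high-divalent ACSF, with the early field potential preserved.

Your measurement, however, has no postsynaptic spike threshold to cross. Voltage clamp registers inputs far too small to fire a cell, and you are comparing two measurable currents within one train. You can conclude that the recruited input depresses at 40 Hz. Keep the low current and normal ACSF, average the trains, and report each cell's ratio of fourth to first response.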